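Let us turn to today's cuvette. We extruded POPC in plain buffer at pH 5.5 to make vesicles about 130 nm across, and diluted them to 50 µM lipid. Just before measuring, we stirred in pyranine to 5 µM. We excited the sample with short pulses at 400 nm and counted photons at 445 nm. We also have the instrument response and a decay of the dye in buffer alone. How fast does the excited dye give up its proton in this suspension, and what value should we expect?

Use the ordinary bulk-water analysis, and expect about 9 ns⁻¹, which corresponds to a time constant near 110 ps.

You may remember that vesicles can spoil that expectation. This happens when pyranine is trapped inside them and the external dye has been removed. The remaining dye shares a tiny volume with the inner leaflet, whose lipid amounts to tens of millimolar there. Transfer can then run at about half speed, probably through interaction with the membrane, although that explanation is unconfirmed.

But look at our order of mixing. The vesicles had already closed when the dye arrived, and such a highly charged molecule barely crosses an intact bilayer during a measurement. Our dye is in the outside water, where lipid is hundreds of times more dilute. We have no trapped population to allow for.

So we proceed as usual. First, confirm that we are watching the protonated form. Our pH is well below the ground-state pKa, and 445 nm lies within that form's emission band.

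Second, fit the initial decay with a model convolved with the instrument response. Start the rate at 9 ns⁻¹ and let it float.

Third, handle the tail separately, because it comes from protons returning to the excited dye. Multiply the intensity by exp(t/τ), with τ about 5.5 ns, to remove the ordinary loss of excited states. On log-log axes, the late slope is about −d/2, where d is the dimensionality of diffusion. Open water should give about −1.5, although buffer can distort the slope by capturing protons.

Finally, overlay the decay from buffer alone at the same pH. The two should nearly coincide. If they do, report the fitted number as the transfer rate in the water surrounding the vesicles.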